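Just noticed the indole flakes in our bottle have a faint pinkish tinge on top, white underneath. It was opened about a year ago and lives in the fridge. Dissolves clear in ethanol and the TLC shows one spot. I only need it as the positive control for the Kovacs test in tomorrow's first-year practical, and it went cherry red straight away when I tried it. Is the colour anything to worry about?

No, it's fine for tomorrow. Indole commonly turns pinkish where air and light reach it, and a trace of oxidation product is enough to show. One TLC spot and an immediate cherry red are all the reassurance you need.

Take the white flakes from underneath, make the solution fresh, and set a blank beside it so the students can see a yellow negative. Afterwards, keep the bottle tightly capped and wrapped in foil in the fridge, and let it warm up before opening.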